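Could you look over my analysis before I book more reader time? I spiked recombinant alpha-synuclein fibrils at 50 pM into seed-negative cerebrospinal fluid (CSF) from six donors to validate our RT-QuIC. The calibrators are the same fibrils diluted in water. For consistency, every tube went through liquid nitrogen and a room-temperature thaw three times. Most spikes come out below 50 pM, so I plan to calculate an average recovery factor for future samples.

Hold off on that factor, because identical handling can affect the two diluents differently. In water, one freeze-thaw cycle can markedly shorten lags, and repeats shorten them further, especially in weak standards. Seeds in CSF show no obvious change. Your calibrators may therefore have sped up, making recovery look poor.

1. Start again from concentrated stock stored in single-use aliquots, and prepare calibrators on the day.
2. The freezing evidence comes from one laboratory, so check it locally. Run full series in water and CSF together after zero, one and five cycles, with replicate wells and unseeded controls, in three independent experiments.
3. Score lags blind and fit lag = a − b × log10(concentration) over the straight region. Compare slopes as well as positions, since a changed slope defeats any single recovery factor.
4. Add an identical fresh dose to each donor's CSF and to water. CSF promotes seeding in some hands and inhibits it in others, and donors can differ by hours.
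5. Calibrate future samples in seed-negative CSF, book enough time for the slowest donor, and regard concentrations compared between donors as approximate.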